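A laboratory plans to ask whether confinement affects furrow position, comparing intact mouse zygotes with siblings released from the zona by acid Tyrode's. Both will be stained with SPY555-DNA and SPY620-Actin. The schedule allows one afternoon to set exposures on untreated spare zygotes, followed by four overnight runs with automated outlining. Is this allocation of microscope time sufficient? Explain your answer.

The schedule calibrates on one preparation and measures two. A pilot speaks only for specimens handled like those in it, because a treatment chosen for its mechanical effect may also alter staining. A detector range that fits one group can then be exceeded by the other.

Here the pilot omits the zona-free group, which is likely to be brighter. Saturation could distort its automated outlines, creating an apparent effect of confinement, and clipped images from four nights could not be repaired.

The allocation therefore needs a pilot of both preparations. Acid removal of the zona reportedly increases labeling with these dyes greatly in mouse zygotes. As the evidence is qualitative and the cause unknown, the adjustment cannot be calculated in advance.

Stain intact and stripped siblings in parallel, and run the pilot through mitosis. Set any shared exposure on the brighter group, with headroom for condensed chromosomes, and confirm that the dimmer group can still be outlined. If it cannot, use separate settings. Book the four runs only after that, and do not attribute brightness differences to confinement.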